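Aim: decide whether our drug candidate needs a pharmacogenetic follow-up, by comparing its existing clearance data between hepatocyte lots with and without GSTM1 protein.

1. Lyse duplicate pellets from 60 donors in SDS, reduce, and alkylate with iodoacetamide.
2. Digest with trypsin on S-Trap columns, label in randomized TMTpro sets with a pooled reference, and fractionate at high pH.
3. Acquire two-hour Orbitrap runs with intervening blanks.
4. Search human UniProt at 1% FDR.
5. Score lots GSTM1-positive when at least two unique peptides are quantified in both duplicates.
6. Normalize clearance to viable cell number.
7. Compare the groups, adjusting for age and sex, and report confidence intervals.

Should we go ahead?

GSTM1 suits a present-or-absent comparison because homozygous deletion is common, affecting roughly half of people in many populations. Sixty donors should therefore supply both groups. Related mu-class transferases share much of its sequence, but requiring unique peptides largely handles that. SDS lysis and S-Trap digestion should also recover this abundant, soluble enzyme well.

The difficulty begins when the labelled digests are mixed. A GSTM1 peptide from the positive donors and pooled reference elutes and fragments as one precursor, so its identification belongs to the whole TMT set. Only the reporter ions assign it to individual donors. Unrelated peptides isolated in the same window release reporters from every donor, and isotopic impurities spill signal between channels. A donor with no GSTM1 gene can therefore have several unique GSTM1 peptides quantified.

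Both duplicates would suffer the same interference, so their agreement offers little protection. Blanks address carryover between runs, whereas this happens within a spectrum. The 1% FDR does not help because the peptide identification is correct, and fractionation reduces co-isolation without eliminating it. Randomization makes it almost certain that every set contains positive donors.

Step 5 could thus call many or all null lots positive, leaving a tiny negative group and diluting a real clearance difference. You might then drop a follow-up that the drug needs. Reporter ratios may still form two clusters, but your rule ignores their magnitude, and background could blur nulls with low expressers.

I would go ahead with one change: replace the detection rule with a GSTM1 copy-number PCR assay on each lot, defining the groups by deletion status and treating TMT abundance as supporting evidence of expression. I am highly confident that the current rule carries a serious risk of false positives.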